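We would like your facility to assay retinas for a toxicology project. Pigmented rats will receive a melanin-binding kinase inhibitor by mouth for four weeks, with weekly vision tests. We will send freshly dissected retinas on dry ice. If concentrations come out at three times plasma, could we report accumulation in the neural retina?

Your interpretation rests on cleanly dividing untreated tissue. Processing that would help is often avoided because it seems certain to destroy the signal, though retained signals can be hardy. Membrane-anchored fluorescent markers in worms generally survive even a brief scalding that clears background glow.

Your background is drug in adhering pigment. Just 1% contamination from a layer two hundred times richer triples the reading, so the accumulation could be spurious.

Brief fixation reduces that carryover with surprisingly little drug loss in pigmented eyes, though this is unexplained and sparsely tested. Please collect any fluids before enucleating, then fix in 10% neutral buffered formalin for 90 minutes at room temperature before dissecting. Also send undivided posterior tissue from fixed and fresh eye pairs, so we can check your compound's recovery.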